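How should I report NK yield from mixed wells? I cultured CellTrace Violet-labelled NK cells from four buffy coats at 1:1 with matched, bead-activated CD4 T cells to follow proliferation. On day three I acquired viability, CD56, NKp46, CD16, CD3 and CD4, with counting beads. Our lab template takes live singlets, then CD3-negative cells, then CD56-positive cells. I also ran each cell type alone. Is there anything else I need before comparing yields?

Your mixed-well events come from cells that have spent days touching each other, and during those contacts CD3 can move from T cells onto NK cells. The affected share ranges from a small minority to roughly two fifths. Dim CD4 can appear too, presumably by the same route. Your template drops these NK cells only in co-culture, which biases the comparison.

Happily, your proliferation dye records which cells started as NK cells. Within tight live singlets, take all violet-positive generations, using the T-only well to judge background, and confirm CD56 with NKp46 or CD16. Only then display CD3 versus CD4. Keep the negatives and the dim shoulder, and remove whatever is as bright as the T cells in that well. A fluorescence-minus-one boundary would cut away the shoulder again.

Use this count for all conditions, and give each donor's strict-gate loss as 1 − (strict count/inclusive count). The evidence base is small, so next time disperse with EDTA, sort some dim events, and check under a microscope that they are single cells.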